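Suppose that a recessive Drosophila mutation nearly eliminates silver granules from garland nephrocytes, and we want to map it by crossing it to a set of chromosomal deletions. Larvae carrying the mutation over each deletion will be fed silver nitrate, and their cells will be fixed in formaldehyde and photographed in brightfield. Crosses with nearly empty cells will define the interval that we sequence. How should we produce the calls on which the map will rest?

The map assumes that an empty-looking cell means failure to complement. Consider what else could produce that picture.

Normal nephrocytes remove dietary silver from circulation and hold it in lysosomes. A severe trafficking defect leaves few inclusions. However, the inclusions of a normal fixed cell can be only yellowish, so a complementing cross might also be scored as empty. One such error could point to the wrong interval.

Appearance also seems to depend on light history, with brief UV turning yellowish inclusions brown. The chemistry is unsettled, but the scoring needs only the endpoint: after 10 seconds, wild-type cells show clear brown granules, whereas severely defective vps8 cells show almost none. Holding exposure constant therefore gives all crosses a common basis for comparison. The procedure follows from that requirement.

1. Make silver supply uniform. Raise larvae from the egg on 20 g yeast in 35 ml of 1.5% agar, with 0.005% AgNO3. Include wild type, the homozygous mutant, and normal larvae on silver-free medium.
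2. Make preparation uniform. Dissect wandering third instars in PBS, and fix the garland cells in 4% formaldehyde in PBS for 30 minutes at room temperature.
3. Test what the colour represents. Image spare silver-fed and silver-free normal cells with no UV, then after 10 and 20 seconds altogether. Because other lysosomal material might darken, count the browning as silver only if the silver-free cells acquire no brown granules.
4. Prevent accidental doses by searching in brightfield.
5. Supply the deliberate dose. Every sample, including controls and seemingly vacant cells, gets 10 seconds from an HBO 100 mercury lamp through the Zeiss 49 DAPI set, with unchanged optics.
6. Record brightfield images at fixed camera settings. Use a 40x/0.75 objective and stack several focal planes so that granules at different depths are captured.

Intermediate shades are not proven indicators of partial function, so leave ambiguous crosses unassigned. Score clear brown granules as complementation, and sequence the region shared by the deletions whose cells stay almost empty after exposure.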